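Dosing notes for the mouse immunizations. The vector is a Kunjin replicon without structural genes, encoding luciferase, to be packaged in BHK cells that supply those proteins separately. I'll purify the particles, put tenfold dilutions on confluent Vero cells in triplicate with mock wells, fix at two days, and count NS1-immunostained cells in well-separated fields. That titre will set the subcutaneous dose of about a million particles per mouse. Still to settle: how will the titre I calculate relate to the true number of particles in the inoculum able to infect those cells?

The calculation equates one stained cell with one infectious particle, so the first concern is spread. Packaging cells supply structural proteins, but Vero cells do not. The replicon can amplify and express NS1 there without producing new particles. Spread would require recombination restoring the structural genes, which is unlikely with separately supplied components and would have to be fairly common to shift the count. It would also appear as expanding foci.

Cell division is another difference between what is counted and what was added, because both daughters can inherit the replicon. Confluence restricts this over two days, and scoring adjacent pairs as one event removes most of the remainder. In the other direction, some particles will not reach a cell during adsorption. That loss need not cancel the effect of division, but it is the ordinary limitation of an infectivity assay and is modest with a shallow inoculum and adequate contact time.

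The titre should therefore be a sound, probably slightly conservative estimate of particles able to infect Vero cells, roughly within a factor of two or a few. Counts should come from dilutions with sparse positives that scale tenfold, corrected for field area, volume and dilution. The dose can then be stated as one million Vero infectious units per mouse, with physical particles being more numerous.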